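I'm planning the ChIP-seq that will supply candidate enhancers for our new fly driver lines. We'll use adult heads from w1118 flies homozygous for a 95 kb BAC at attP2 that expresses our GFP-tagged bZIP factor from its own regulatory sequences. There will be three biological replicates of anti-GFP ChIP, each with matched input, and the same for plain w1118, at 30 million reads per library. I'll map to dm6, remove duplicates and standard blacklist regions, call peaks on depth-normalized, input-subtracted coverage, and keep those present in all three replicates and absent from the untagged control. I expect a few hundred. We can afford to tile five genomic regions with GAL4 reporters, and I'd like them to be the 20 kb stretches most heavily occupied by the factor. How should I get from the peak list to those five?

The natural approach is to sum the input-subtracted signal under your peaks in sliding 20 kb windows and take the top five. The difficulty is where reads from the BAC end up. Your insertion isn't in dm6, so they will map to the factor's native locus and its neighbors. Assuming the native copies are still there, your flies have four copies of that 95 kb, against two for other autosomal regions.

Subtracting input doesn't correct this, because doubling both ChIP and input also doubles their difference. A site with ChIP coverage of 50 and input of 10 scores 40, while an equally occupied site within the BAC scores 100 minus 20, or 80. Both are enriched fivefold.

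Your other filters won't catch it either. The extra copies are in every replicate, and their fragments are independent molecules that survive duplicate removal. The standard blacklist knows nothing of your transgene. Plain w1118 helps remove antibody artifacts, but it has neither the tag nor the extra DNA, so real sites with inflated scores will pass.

But would everything that passes be a real site? An unbound patch with ChIP coverage of 14 and input of 10 scores 4 elsewhere and 8 within the BAC. If your threshold lies between those values, it becomes a reproducible peak found only in the tagged flies. That could happen repeatedly along the clone, producing just the sort of cluster you are selecting for. Rescaling afterward would shrink those calls but still count them as binding, and 95 kb has room for nearly all five windows.

So look up the clone's ends in dm6 and set aside all the peaks between them, over both the factor's gene and its neighbors. Learn the factor's motif from the rest of the list, and bring back an excluded peak only if a convincing match, rare in the surrounding sequence, sits near a clear summit. The others remain unresolved and contribute nothing to the ranking. With that list, average the signal across replicates, sum it in sliding 20 kb windows, and choose the top five that don't overlap.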